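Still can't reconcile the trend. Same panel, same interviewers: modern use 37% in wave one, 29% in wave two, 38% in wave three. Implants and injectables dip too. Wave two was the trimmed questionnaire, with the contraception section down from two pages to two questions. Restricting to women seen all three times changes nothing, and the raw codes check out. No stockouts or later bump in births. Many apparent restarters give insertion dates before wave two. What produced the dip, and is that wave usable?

The trimmed questionnaire almost certainly missed users, since many "restarters" already had their implants at wave two. Compare the forms for these likely causes:

- Most likely, dropping the method-by-method prompts made women overlook their method when asked generally about "doing anything" to avoid pregnancy. Even implants and injectables can go unmentioned, perhaps because they don't feel like doing something now.
- A new filter skipped eligible women, which shows up as missed users clustered by marital status or sexual activity.

Prompts don't matter equally everywhere, so confirm by randomising the short and long versions in your next round, or asking a subsample both, short first. Then restore the prompts for everyone, including women who first say no.

Wave two isn't usable for prevalence trends, stopping or switching, though unchanged sections should be fine. Report 37% and 38% as essentially stable, and flag 29% as non-comparable. Insertion dates or a retrospective calendar can support a labelled sensitivity analysis, but will recover pill and condom use poorly.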